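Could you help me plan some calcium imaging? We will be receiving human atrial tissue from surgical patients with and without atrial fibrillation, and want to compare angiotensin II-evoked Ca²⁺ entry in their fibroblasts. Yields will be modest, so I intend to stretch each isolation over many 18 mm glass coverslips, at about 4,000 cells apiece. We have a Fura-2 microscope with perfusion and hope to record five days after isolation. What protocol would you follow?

Before dividing your cells so thinly, find out whether they need crowding to show entry. Your plan gives about 16 cells/mm². Adult mouse ventricular fibroblasts grown sparsely on glass become myofibroblast-like, release less Ca²⁺ and show no measurable angiotensin II-evoked entry, whereas those above about 300 cells/mm² do show it. This is unsettled for human cells, but if it applies, both patient groups could look unresponsive. Use your first isolation to decide, starting from these conditions.

1. Pre-plate the non-myocytes in medium 199 containing 10% fetal calf serum, 0.1 µM insulin and antibiotics. Refresh the medium at two hours. After 24 hours, trypsinize, wash and adjust to 1,000 cells/µL.

2. Seed some coverslips your way. On identical dry ones, place a single 10 µL drop, leave it for 1–2 hours in a humidified incubator, and add 1–2 mL of medium. Hold the drop's diameter, d, to about 6 mm or less. Density is attached cells divided by πd²/4, or roughly 350 cells/mm² at 6 mm if every cell sticks.

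3. Exchange serum for 0.01% bovine serum albumin at least a day before imaging. On day 5, incubate with 5 µM Fura-2 AM for 30 minutes at room temperature.

4. Perfuse 100 nM angiotensin II in Ca²⁺-free solution with 300 µM EGTA for release, followed by 2 mm-free perfusion changeover to 2 mM Ca²⁺ for entry. On the drop-seeded coverslips, avoid the thin margin. Stain both sets for α-smooth muscle actin (α-SMA).

5. If only the crowded cells show entry, adopt the drop. If both sets do, pick the one whose α-SMA phenotype fits your question. If neither does, review the staining, dye loading and angiotensin II stock, and test entry with thapsigargin.

In the main study, match fields by nuclear count so that unequal density cannot masquerade as a disease effect. If tissue is too scarce for the pilot, make fewer coverslips and seed them all densely.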